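I could easily misread modest histone methylation in Chlamydia-infected control cells as a modest effect of infection. In fact, replacing their medium to add solvent partly suppresses the marks, possibly by restoring enzyme cofactors, and leaves less for a drug to remove.

I've also been reading about lactobacilli designed to grab non-infectious particles by an envelope protein. Blank particles without it can be unusually sticky, probably through sugars, so subtracting them understates capture. Both controls imitate some of the effect sought.

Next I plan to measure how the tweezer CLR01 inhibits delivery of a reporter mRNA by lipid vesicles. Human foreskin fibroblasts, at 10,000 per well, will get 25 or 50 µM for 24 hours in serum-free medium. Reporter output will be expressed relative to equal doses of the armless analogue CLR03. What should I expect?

CLR03 is my refed well or my sticky blank: if it lowers output independently, that share of the inhibition disappears. It probably will at 50 µM, making the tweezer look feeble, because reporter production needs healthy cells.

Under these conditions CLR03 reduces MTT viability above 16.7 µM, while CLR01 doesn't up to 50 µM. With so little evidence, 25 µM is merely suspect. I can't just protect the cells with serum, which can block CLR01's activity. I'll titrate viability and count nuclei for both, requiring 90% of vehicle, then test specificity at tolerated pairs such as 5 and 15 µM. The higher CLR01 doses will be compared with vehicle.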